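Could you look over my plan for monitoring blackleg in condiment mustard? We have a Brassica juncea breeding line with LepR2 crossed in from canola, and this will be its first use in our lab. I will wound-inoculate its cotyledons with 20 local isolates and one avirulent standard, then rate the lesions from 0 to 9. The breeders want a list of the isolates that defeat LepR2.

The usual approach is to list everything averaging above about 6, but that assumes LepR2 responds strongly in your mustard. In canola, Westar-derived backgrounds weaken it enough that some avirulent isolates score 7 or more. Others still score low, so a single standard can miss the problem. That evidence comes from canola cotyledons, and you will need to check whether your mustard does the same.

Challenge your seed stock with several known avirulent isolates and a virulent one. Until it separates them clearly, treat high scores on it as undetermined.

Retest each high scorer simultaneously on the mustard, a checked homozygous Topas-LepR2 canola line, which responds strongly, and the susceptible parent Topas DH16516. Read them at 14 days, and repeat with fresh inoculum unless the parent exceeds 8.

If Topas-LepR2 resists, the isolate is avirulent, even though the breeders should hear that it damages their mustard seedlings. Leave intermediate reactions unresolved. Put an isolate on the list only when Topas-LepR2 is fully diseased.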